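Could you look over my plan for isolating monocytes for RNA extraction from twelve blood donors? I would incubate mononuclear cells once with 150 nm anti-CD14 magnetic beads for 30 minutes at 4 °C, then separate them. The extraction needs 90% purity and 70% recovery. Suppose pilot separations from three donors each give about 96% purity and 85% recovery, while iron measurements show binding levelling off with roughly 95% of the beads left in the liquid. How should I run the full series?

Run it with the single incubation you have planned.

A binding plateau needs a closer look when someone wants to measure bead capacity or load cells as heavily as possible. With some nanobeads against abundant antigens such as CD14, one incubation can stall at a third to a half of the attainable load despite plenty of free beads. Your job, however, is to collect enough sufficiently pure monocytes, and your pilot figures would clear both requirements. A cell that is captured reliably does not need to be full.

1. Write down the pilot conditions, including cell concentration, bead dose, buffer, mixing and time on the magnet, and hold them constant across donors.

2. Count each donor's mononuclear cells and keep a small aliquot to measure the starting monocyte fraction by flow cytometry. Use a stain that still identifies monocytes after bead labelling.

3. Scale the beads and volume to the cell count, and incubate once for 30 minutes at 4 °C.

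4. Wash and separate exactly as in the pilot. Keep the unretained fraction until you have checked the result, so that you can trace any losses.

5. Count and stain the retained cells. Purity is the number of monocytes divided by all cells in that fraction. Recovery is the number of monocytes retained divided by the number you started with.

6. Lyse the cells promptly, keeping the interval from blood draw to lysis similar for everyone.

Extra labelling rounds would cost beads and time, and their effects on viability, function and separation are not established. There is also no need to measure iron for every donor, because it would not change your decision. Keep the one-step protocol, and send each preparation for extraction when it meets 90% purity and 70% recovery.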